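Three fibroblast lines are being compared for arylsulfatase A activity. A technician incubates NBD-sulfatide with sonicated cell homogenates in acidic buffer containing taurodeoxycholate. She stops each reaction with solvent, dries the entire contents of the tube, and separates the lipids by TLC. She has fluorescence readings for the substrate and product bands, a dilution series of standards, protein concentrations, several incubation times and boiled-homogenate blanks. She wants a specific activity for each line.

The calculation follows from what must happen for a product band to appear. Substrate has to reach the enzyme, the enzyme has to cleave it, and the product has to end up in the sample.

With living cells, the first and last steps can fail. Albumin delivers anionic sulfatide relatively poorly, which is the reason for using cationic FuGENE HD, and labeled products are largely exported, which is the reason for analyzing chase medium. Here the cells have been sonicated. Detergent presents the substrate directly to the enzyme, and the whole reaction is recovered. No transfection reagent or separate medium fraction is needed, so the ordinary enzyme calculation holds.

1. Within the scanner's linear range, background-corrected fluorescence F is proportional to the amount n in a band. Obtain the slope k from the standards, so that n = F/k.

2. If a fraction f of the reaction was spotted, the tube contained F/(kf) of that lipid.

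3. Each cleaved sulfatide yields one labeled galactosylceramide, which may be degraded further while retaining its single label. Add the amounts of galactosylceramide and its downstream products to obtain P.

4. Substrate impurities and nonenzymatic breakdown also contribute signal. Subtract the corresponding amount B in the boiled blank.

5. While substrate remains plentiful, product accumulates in proportion to time t and protein mass m. Thus P − B = A × t × m, and the specific activity is A = (P − B)/(t × m), expressed in nmol per hour per milligram.

6. Plot P − B against time and use only the straight portion. Confirm that halving the homogenate roughly halves the rate.

She can compare A across the three lines using independently prepared homogenates. The values describe enzyme activity under these buffer conditions, which is what she set out to measure.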